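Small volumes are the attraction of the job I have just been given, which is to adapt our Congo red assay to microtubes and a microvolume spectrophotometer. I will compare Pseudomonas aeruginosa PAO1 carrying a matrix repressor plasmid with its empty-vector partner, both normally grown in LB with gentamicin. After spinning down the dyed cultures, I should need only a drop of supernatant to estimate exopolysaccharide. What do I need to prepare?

I need two broths, because gentamicin precipitates Congo red in LB. That is known from practical experience rather than a controlled test, but it settles my recipe. Insoluble dye spins down with the cells before the instrument ever sees the sample. A drop on a pedestal therefore tells me no more than a cuvette would about why the color has gone.

I will maintain the plasmids at 50 µg/mL gentamicin and leave the drug out of every assay tube, including the empty vector and blanks. After three static days at 37°C, I will vortex, pipette to homogenize, spin at 14,000 g for 5 minutes and read OD490 at a single path length.

From each reading I will subtract that of a dye-free wild-type culture handled identically. The percentage bound is the shortfall of this corrected value from sterile dye medium, divided by that medium's reading and multiplied by 100. Endpoint plating with and without gentamicin will show marker retention.

The microtubes get Lennox LB, 40 µg/mL Congo red, any inducer and no gentamicin.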